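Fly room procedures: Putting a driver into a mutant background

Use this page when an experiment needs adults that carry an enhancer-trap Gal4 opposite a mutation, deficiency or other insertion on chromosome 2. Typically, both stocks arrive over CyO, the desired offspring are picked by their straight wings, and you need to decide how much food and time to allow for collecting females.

1. **Find out which gene contains the driver before predicting yield.** The insertion may itself be an allele. For example, the follicle stem cell driver 109-30-Gal4 disrupts *sickie* and fails to complement lethal sick^NP0608, so expect about zero straight-winged adults instead of one third.

2. **Map unknown sites by splinkerette PCR.** BstYI digestion, adaptor ligation, two nested amplifications and sequencing reveal the neighboring DNA.

3. **Test the assignment, since many insertions are harmless.** Check complementation with a lethal allele, and compare expression with another Gal4 insertion in the gene.

4. **Pilot each new pairing, because alleles differ.** Finding no straight wings in n adults gives a 95% ceiling near 3/n, which still allows rare survivors.

5. **Order food only for surviving genotypes.** Allow 2N/(Af) vials for N females at A adults per vial, where f = v/(2 + v) and v is viability relative to curly siblings.

6. **Replace lethal designs, because scaling cannot rescue them.** Use separate reporter crosses or conditional RNAi, with the same driver in controls to match host gene dosage.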